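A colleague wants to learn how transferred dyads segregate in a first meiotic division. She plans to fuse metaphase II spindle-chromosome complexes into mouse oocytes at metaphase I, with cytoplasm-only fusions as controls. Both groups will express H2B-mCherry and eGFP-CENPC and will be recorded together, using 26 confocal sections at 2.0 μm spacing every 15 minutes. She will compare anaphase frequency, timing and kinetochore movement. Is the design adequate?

Yes, it is. The concern with experiments of this kind arises when the host is a germinal-vesicle oocyte. After receiving a metaphase II complex, most of those hosts fail to enter anaphase while being filmed, although the block is absent if they are left unfilmed. Their filmed shams often fail as well, and an arrest there has to be judged against cells kept off the microscope.

Her hosts are at metaphase I. At that stage, oocytes given the same complex divide well and on schedule under this imaging, as their controls do. Matched filmed controls are therefore a reasonable basis for her comparison, and she can follow the usual procedure:

1. Inject the host oocytes with both reporters, using the same preparations and expression time throughout, and culture them to metaphase I.
2. Allocate hosts from each collection at random to receive a complex or a similar volume of cytoplasm.
3. Confirm fusion, and record its time along with the time of meiotic resumption. Apply the same exclusion rules for damaged or unfused cells to both groups.
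4. Place the groups in neighboring drops in one equilibrated chamber, and acquire the planned stacks through anaphase and polar body extrusion.
5. Calculate the fraction entering anaphase out of all successfully fused cells in each group, and measure onset from the same reference event.
6. Track the kinetochores of identifiable transferred dyads. Note their orientation before anaphase and whether the sisters separate or travel together, listing unresolved tracks separately.
7. Repeat with independent collections, comparing transfers with the controls from their own session before combining the results.

These steps give her the division rates, timing and chromosome behavior that she wants, in a host that completes division on the microscope. The plan is approved as written, and she should book the confocal sessions.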